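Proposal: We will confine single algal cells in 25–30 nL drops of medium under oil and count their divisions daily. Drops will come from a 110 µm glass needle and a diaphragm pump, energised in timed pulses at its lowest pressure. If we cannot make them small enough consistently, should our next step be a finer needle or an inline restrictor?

Review: Both options assume that geometry sets the limit, yet this dispenser must also work up to a release pressure within each pulse. Any drive that approaches its release point slowly is probably inconsistent about when it arrives, making only long, large deliveries repeatable. With your pump at its weakest against the meniscus, expect a floor of about 50 nL or more. You could rebuild hardware that was already adequate, and a finer needle would raise the capillary threshold further.

Try maximum pressure on the existing needle first. Pulses of 10 ms or less then give the smallest repeatable drops, approximately 25 nL, on the limited evidence of one device. Descend from 10 ms in 1–2 ms steps, measuring replicates, and stop short of the point where shots fail. Aim for diameters of 363–386 µm, and confirm that cells dispensed at that setting still divide.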